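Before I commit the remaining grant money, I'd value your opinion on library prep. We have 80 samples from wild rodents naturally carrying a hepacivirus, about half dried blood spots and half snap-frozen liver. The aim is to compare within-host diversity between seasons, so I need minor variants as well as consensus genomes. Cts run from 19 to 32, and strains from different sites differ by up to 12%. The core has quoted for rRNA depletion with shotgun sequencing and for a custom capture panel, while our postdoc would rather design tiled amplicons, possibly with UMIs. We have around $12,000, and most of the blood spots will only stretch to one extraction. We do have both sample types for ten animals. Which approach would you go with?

I'd use custom capture for both sample types, with UMIs in the library adapters. Probes generally tolerate 12% divergence, whereas primer mismatches can cause dropouts and skew variant frequencies. Capture also copes well with fragmented blood spot RNA. You have $150 per sample, so check that the quote includes the panel and sequencing and leaves about 20% for a pilot and replicates.

If you lack genomes from any site, first shotgun a low-Ct liver from each and add those to the probe design. Then pilot four of your paired animals across the Ct range, making duplicate libraries from separate reverse transcriptions. Duplicate agreement sets your calling threshold, probably around 2 to 3% for good samples. Use unique dual indexes, capture in pools of about eight within two or three Cts of each other, and start at 1 to 2 million read pairs per library, including extraction blanks.

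Template numbers will be your main limit. Aim for about 1,000 unique molecules per position to measure variants at 1 to 2%. Samples in the low 20s may manage that, but those near Ct 30, including many spots, will probably give consensus at best. Optimize extraction on mock spots before touching the real ones, and split each eluate so a failed library doesn't cost you the animal.

Shotgun is the better choice for livers if the pilot shows enough viral reads at an affordable depth, but weak samples will yield almost entirely host. Amplicons are my fallback if capture exceeds the budget, using roughly 250-base tiles, lineage-matched primers and duplicate reactions. Their UMIs need to go on during reverse transcription to count RNA templates, which is awkward across a whole genome.

Before paying, tabulate season against tissue, site and Ct. If the spots mostly come from one season, sample type could masquerade as seasonality. Your ten pairs will help assess that, but I'd base the main comparison on liver if it spans the seasons. Compare substitution types in those pairs too, since blood may oxidize guanine in RNA and add false G-to-T calls, mostly below your threshold. If only the spots show an excess, recalculate diversity without G-to-T in both sample types.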